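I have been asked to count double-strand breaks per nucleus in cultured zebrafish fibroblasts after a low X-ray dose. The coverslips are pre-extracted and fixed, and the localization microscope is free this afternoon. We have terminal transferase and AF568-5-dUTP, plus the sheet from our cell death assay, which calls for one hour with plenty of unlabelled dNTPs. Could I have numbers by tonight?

Tonight's numbers would probably be too low. The enzyme seems to add natural nucleotides much faster than bulky fluorescent ones, so some breaks would get completely dark tails. I need the dye in excess: 50 µM dye-dUTP against 10 µM total dNTPs, for 12 hours at 37 °C in a dark, humid chamber. That recipe rests on one laboratory's qualitative optimization, so I will vary time and dNTPs on equally irradiated coverslips, looking for background-subtracted counts that plateau while a no-enzyme control stays low. Imaging can wait until tomorrow.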